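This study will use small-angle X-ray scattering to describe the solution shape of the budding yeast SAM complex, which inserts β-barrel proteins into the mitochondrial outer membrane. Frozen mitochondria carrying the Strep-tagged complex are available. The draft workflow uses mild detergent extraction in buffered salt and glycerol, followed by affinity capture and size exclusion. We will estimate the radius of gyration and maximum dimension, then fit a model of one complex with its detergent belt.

Include 200 mM arginine from solubilization through affinity elution, then omit it from the sizing buffer and matched blank. Ordinary buffers can let SAM dimerize artificially, and because a dimer scatters about four times as strongly as a monomer at zero angle, even a minority inflates the apparent dimensions.

Before fitting, compare concentrated preparations made with and without arginine by blue-native PAGE, since some pairs may survive. If many do, find alternative additives by monitoring unfolding and aggregation during heating, introduce them at extraction, and repeat the gel.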